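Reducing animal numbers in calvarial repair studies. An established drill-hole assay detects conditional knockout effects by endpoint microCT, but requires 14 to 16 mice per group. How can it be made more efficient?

I would reduce variance first, since cutting the standard deviation by a quarter takes 15 mice per group to about nine.

1. Reanalyze existing scans with consistent orientation, a fixed threshold and a cylinder extending 0.5 mm beyond the hole to capture surface bone.
2. Standardize surgery with one operator, fresh burrs, irrigation and intact dura, avoiding sutures.
3. Drill one hole in each parietal bone and average them. The mouse remains the experimental unit, but at a correlation of 0.5 you need 25% fewer.
4. Use littermates matched for sex, and include surgery day in the model.
5. If available, scan in vivo after surgery and register the endpoint scan to it, correcting for initial hole size.
6. Check recombination in injured reporters. If your driver misses the dura, as SMA-CreERT2 can, abundant dural bone may dilute the effect. Pilot tracing outer, edge and dural new bone separately on sections, making targeted sites primary.

Harvest when the genotype difference is greatest relative to scatter, and recalculate power before shrinking groups.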